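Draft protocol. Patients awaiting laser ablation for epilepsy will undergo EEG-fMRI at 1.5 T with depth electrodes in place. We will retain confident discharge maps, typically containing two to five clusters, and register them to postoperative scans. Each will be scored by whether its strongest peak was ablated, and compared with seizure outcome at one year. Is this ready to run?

Comments. Your "not ablated" score covers distinguishable cases. When subgroups behave differently, their combined rate may describe neither. Mice making choices, for example, can seem to repeat their mistakes because inattentive spells are counted with attentive ones, in which they tend to switch.

Here, complete misses are counted with ablations of lesser clusters. After 3 T mapping and open resection, the latter often do well, perhaps because electrodes suppress signal at the true focus. Including them would weaken the warning from a complete miss and predict failure for people who recover. Reports from other labs are mixed, and for your scanner and procedure this is only a suspicion, so build in the check:

1. Sort maps into peak ablated, main cluster clipped with its peak within 2 cm, only a weaker cluster ablated, and no cluster ablated.
2. Compare the first and last groups with Fisher's exact test.
3. Report the middle two as indeterminate, and check whether their outcomes differ from complete misses.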